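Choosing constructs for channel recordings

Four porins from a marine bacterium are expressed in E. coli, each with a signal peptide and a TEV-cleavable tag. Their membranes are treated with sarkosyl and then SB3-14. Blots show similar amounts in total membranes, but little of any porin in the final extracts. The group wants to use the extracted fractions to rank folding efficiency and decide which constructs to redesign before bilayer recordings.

Start with what produces the signal. Let T be the porin in total membranes, f its folded fraction, r the fraction of folded porin retained through the wash, and e(s) its extractability after sarkosyl. Assuming that mainly folded protein dissolves, the extract contains

S = T × f × r × e(s).

Ranking by S/T measures folding only if r × e(s) is alike for all constructs. Yet sarkosyl can make a recombinant porin insoluble, so e(s) may be near zero even when f is high. Extracting untreated membranes with the same detergent, at efficiency e(0), instead gives

D = T × f × e(0).

Hence S/D = r × e(s)/e(0). Folding cancels, and a ratio well below one implicates the pretreatment.

To measure it, extract equal portions of washed and untreated membranes with 1% SB3-14, spin at 100,000 × g for an hour, and blot equivalent fractions. Include the wash to distinguish loss from stranding. Test each porin, since little is known about how common stranding is.

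Where D is larger, purify directly from total membranes. Assess folding by gel filtration and heat-dependent gel mobility before redesigning anything. SB3-14 can stop TEV working, so also test extraction with 5% Elugent and check cleavage in both preparations.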